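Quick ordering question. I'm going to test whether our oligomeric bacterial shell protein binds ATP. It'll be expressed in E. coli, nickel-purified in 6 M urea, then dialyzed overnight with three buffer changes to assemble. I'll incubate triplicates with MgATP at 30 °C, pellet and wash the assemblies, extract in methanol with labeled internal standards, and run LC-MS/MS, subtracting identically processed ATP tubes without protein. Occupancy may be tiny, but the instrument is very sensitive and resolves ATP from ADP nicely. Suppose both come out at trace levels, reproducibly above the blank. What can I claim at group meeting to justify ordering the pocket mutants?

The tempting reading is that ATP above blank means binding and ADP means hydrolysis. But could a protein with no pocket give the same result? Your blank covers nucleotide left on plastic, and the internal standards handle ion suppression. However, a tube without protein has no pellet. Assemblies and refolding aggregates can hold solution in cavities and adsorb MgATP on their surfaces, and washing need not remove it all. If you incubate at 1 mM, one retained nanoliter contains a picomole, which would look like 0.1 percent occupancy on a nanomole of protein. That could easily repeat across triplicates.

Must the nucleotide have come from the incubation at all? The protein is made amid millimolar ATP in E. coli. Urea should release most of it, but a few resistant oligomers could shelter ATP and ADP, and dialysis removes only what is free. At trace occupancy, that residue could be your whole signal. A protein-free blank cannot contain it, and triplicates would simply repeat it, so host ATP would look like binding and host ADP like hydrolysis.

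Incubate the same batch with and without ATP, then pellet, wash and extract identically. Subtract the ATP-only blank from the first and a buffer blank from the second, and divide each by its own recovered monomer. Report both occupancies and their difference for each nucleotide.

As planned, you could claim only that the assemblies contain trace ATP and ADP of unknown origin. Order the mutants if the net gain exceeds replicate uncertainty and what an equal pellet of unrelated protein traps.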